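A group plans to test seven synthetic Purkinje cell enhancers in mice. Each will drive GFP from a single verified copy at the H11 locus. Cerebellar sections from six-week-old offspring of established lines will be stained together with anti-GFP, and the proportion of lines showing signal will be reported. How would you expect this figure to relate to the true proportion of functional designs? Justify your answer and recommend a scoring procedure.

Model answer: Mosaic integration, a familiar source of false negatives in founders, is not a concern in offspring that inherit the insert. The important feature is that the assay depends on a particular cell population but never observes it independently. In any assay built this way, a negative has two readings: the cells are there and do not respond, or the appropriate cells are not there.

If a line loses Purkinje cells or their identity changes, a functional enhancer could give no signal. The reported proportion would then be too low, and a cerebellar abnormality could be recorded as a mere design failure. A common locus, verified copies and staining in other lines say nothing about the cells of the dark line. This ambiguity is recognised in fly reporter lines, although its cause is unsettled. In these mice it is a possibility to test, and the size of any error cannot be predicted.

No line should be classed as inactive until an independent marker has shown its target cells. The group should co-stain for GFP and calbindin, examine the Purkinje layer at matched levels in several animals per line, and compare it with age-matched controls. GFP in calbindin-positive Purkinje cells indicates activity. A normal layer without GFP supports no detectable activity at six weeks. If both signals are missing despite successful calbindin staining elsewhere, the line is inconclusive. The three classes should be reported separately, with active lines divided by all seven as the conservative success rate.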